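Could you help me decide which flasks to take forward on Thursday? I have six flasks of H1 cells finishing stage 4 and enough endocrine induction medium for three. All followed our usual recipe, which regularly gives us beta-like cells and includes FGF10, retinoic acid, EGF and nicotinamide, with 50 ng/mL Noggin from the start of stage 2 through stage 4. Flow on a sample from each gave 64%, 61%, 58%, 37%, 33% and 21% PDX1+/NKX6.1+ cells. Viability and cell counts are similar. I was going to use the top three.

Your top three are the right choice. A double-positive percentage can flatter cultures patterned without BMP inhibition, where the progenitors themselves may express CDX2 and other intestinal genes and go on to make few endocrine cells. Your flasks all had Noggin across stages 2–4, in a recipe that already works for this line. You are comparing ordinary batches, so rank them with the stain you have.

1. Review the existing flow files. Exclude debris, doublets and dead cells, set the PDX1 and NKX6.1 boundaries on your negative control, and apply the same gates to all six samples.

2. Divide double-positive events by live single cells to confirm each percentage. Multiply that fraction by the flask's viable cell count to get its progenitor number. Since your counts are similar, the order should hold.

3. Look at the 64%, 61% and 58% flasks under the microscope on Thursday. Provided they are healthy and free of contamination, take them forward. The small differences among them hardly matter, while the gap to the fourth flask is wide.

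4. Start your standard endocrine induction in all three together, using one preparation of medium and the same feeding schedule. Keep the flasks separate so that any handling problem can be traced.

5. If you normally take an early sample, measure NEUROD1 and NKX2.2 after about three days to see that endocrine differentiation is under way.

6. At your usual endpoint, measure the C-peptide+/NKX6.1+ fraction and multiply it by the viable cell count. Record this yield beside each flask's stage 4 percentage.

For the three weaker flasks, look back at seeding density, endoderm efficiency and feeding times when you have a moment. That may help the next run, but it need not hold up this one.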